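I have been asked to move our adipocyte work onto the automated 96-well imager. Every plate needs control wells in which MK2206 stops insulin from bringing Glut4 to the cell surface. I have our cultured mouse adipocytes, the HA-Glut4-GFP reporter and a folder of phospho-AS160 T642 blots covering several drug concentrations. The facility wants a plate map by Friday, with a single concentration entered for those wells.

I should choose the concentration by imaging translocation itself, then confirm that MK2206-resistant Akt2-W80A restores the response at that dose. The folder cannot settle this. Translocation can be abolished while substantial T642 phosphorylation persists, so chasing an empty lane would overdose every plate. Even a discounted estimate from band intensity could predict movement where none remains.

My pilot needs cells with the reporter alone and cells with reporter plus mutant, both expressed near endogenous levels. I will lay out vehicle and half-log steps from 0.01 to 10 µM, each with and without insulin. The wells get two hours without serum, 60 minutes of drug and then 30 minutes with 1 nM insulin.

I must stain HA without permeabilizing, or I would count internal transporter too. The imager should collect background-corrected HA/GFP ratios from about 50 cells per condition, in at least three independent experiments. For each dose I will compute:

Remaining fraction = (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone).

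Before looking, I will fix a tolerance that suits the imager's noise, probably 5–10%. The lowest dose within it is my candidate, and I expect about 1 µM to be enough. Blots only need to show that the drug engaged Akt.

Then come the mutant wells. They should respond normally without drug, and at my candidate dose their insulin dose-response should match uninhibited controls. That ties the block to Akt, which a live-cell count cannot do. Resistance is only established up to 1 µM, so failed rescue above that could mean mutant inhibition or off-target effects.

Labs have had mixed results with this, so I will blot parallel wells to see whether band and function part ways here. If we later shorten the pre-incubation or use saturating insulin, I will titrate again.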